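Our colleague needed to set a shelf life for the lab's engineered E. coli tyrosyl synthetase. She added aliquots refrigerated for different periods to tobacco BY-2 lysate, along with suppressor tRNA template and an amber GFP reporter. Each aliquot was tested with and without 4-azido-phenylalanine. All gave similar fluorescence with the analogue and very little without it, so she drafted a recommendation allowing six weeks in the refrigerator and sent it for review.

The shelf life cannot be approved yet, because completely spoiled aliquots could give this pattern. BY-2 lysate can read through amber codons using the suppressor tRNA and azido-phenylalanine alone, probably because tobacco synthetases charge the tRNA. That signal also vanishes when the analogue is withheld. The responsible enzyme is unidentified and the evidence is limited, so she should measure the effect in her own batch.

She should repeat the assay in replicate, adding a reaction that keeps the analogue and tRNA but receives storage buffer in place of synthetase. She also needs fresh enzyme, a template-free blank and GFP without the amber codon. After blank subtraction, each aliquot's gain is (C − H)/R, where C is the complete reaction, H the buffer substitute and R the ordinary GFP.

An aliquot shows activity only if C reproducibly exceeds H. If both are near R, she should reduce the analogue or tRNA and titrate the enzyme from zero. She can then compare storage times at a dose where fluorescence still responds to the amount of fresh enzyme.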